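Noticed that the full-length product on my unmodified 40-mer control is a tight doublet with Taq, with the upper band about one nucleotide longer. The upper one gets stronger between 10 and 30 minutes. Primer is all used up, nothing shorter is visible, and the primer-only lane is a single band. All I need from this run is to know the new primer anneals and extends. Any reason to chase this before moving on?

No, you can move on. The primer is fully consumed and reaches full length without visible stalling, so it anneals and extends well.

The upper band is almost certainly Taq adding one untemplated nucleotide, usually A, to the finished blunt end. That addition is slower than templated synthesis, which explains why it builds between 10 and 30 minutes. The single band in your primer-only lane also argues against a mixture of primer lengths.

It only matters if you later need more from this control:

- For quantification, add both bands together as full-length product.
- For a tidier figure, try stopping at 2 to 5 minutes, before much of the extra nucleotide has been added.
- For a blunt product, use a proofreading polymerase.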